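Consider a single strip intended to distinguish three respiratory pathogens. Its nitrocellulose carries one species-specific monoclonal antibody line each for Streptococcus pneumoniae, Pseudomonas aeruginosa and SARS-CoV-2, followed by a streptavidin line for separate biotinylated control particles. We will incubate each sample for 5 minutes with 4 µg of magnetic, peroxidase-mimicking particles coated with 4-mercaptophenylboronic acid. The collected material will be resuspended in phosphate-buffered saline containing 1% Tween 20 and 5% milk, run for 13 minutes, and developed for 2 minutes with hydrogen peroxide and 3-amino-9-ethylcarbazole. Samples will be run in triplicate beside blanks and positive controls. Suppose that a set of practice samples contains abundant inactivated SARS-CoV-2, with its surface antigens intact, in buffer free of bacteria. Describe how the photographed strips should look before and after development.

I'll follow the virus from the tube to the photograph. Its spike is heavily glycosylated, so boronic acid on the particles can bind it without any species recognition. The magnet collects particles and attached virus, leaving uncaptured material in the supernatant. That also removes most of the excess free antigen that could otherwise occupy the test line, so a strong hook effect is unlikely despite the abundant virus.

Next the pellet meets milk and Tween. Could lactose and milk glycoproteins displace the virus? Individual boronate bonds are reversible, but an attached virion is held by many at once, and lactose is a weak competitor. Tween might disrupt some envelopes, but bound spike can remain on the particles and still be recognised. Nearly all the antigen would have to be lost during the short run to erase a strong positive, so I expect some loss of intensity at most.

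On the membrane, I wonder whether unused boronic acids could grab the glycans of all three antibodies and produce false bacterial lines. By then, however, the particles are bathed in 5% milk, whose sugars and proteins vastly outnumber the free sites and coat the surface. The antibodies' few, partly buried glycans should retain little, and the blanks will show that background. Antigen-bearing particles should stop at the SARS-CoV-2 antibody, and the remainder should pass to the absorbent pad. The biotinylated particles bind streptavidin independently. Finally, the retained particles oxidise the carbazole to an insoluble red product, which stays where it forms.

Before development, I expect two brownish or dark particle-coloured bands, at the SARS-CoV-2 and control positions. After development, the same two bands should be stronger and red to reddish brown, assuming the control particles share the catalytic core. The S. pneumoniae and P. aeruginosa positions should remain blank in both photographs, and blank samples should show only the control band.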